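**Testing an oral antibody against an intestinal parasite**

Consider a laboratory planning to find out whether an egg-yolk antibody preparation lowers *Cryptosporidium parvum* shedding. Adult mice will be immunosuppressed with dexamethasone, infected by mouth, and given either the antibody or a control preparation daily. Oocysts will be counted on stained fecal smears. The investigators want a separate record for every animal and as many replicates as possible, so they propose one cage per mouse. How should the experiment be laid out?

The layout must first ensure that the controls shed. In this model, singly housed mice shed less often than grouped mice, with roughly a third or more showing no oocysts, and their counts are several-fold to tens of times lower. The drop in counts occurs in both sexes and in outbred and inbred animals. Its cause is unknown, although social stress and re-exposure among cagemates are possibilities. Separate cages therefore buy independence at the risk of leaving the antibody little to reduce.

Begin by placing marked mice four to a cage, and keep them so throughout. Supply dexamethasone 21-phosphate disodium at 16 mg/l in the drinking water from arrival, and infect with 10,000–20,000 oocysts orally. Nearly all grouped mice then shed, although cagemates differ widely.

Set the number of cages using figures from group-housed controls. Calculate the sample size for independent animals and multiply it by 1 + (m − 1)ρ, where m is the number per cage and ρ is the within-cage correlation. If eight independent mice would suffice and ρ were 0.3, each arm would need 8 × 1.9 = 15.2 mice, rounded up to four cages. Assign whole cages to treatments at random.

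For individual records, collect pellets directly from each mouse or place it in a 1-L plastic beaker for about 10 minutes. Sample repeatedly and average each animal's counts. Then analyze cage means, or use a model with a random cage effect.

A laboratory that hopes to use single cages later should add six to eight singly housed infected controls to a run containing at least three control cages of four. Randomize from one shipment, use one oocyst batch, and count blind through peak shedding. Switch, in all arms alike, only if the singles reliably shed enough to reveal the target effect. If the result is borderline, keep groups and repeat the check.

Separate cages are also right when a question requires excluding transmission between mice. This one does not, so the antibody should be tested in cages of four.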